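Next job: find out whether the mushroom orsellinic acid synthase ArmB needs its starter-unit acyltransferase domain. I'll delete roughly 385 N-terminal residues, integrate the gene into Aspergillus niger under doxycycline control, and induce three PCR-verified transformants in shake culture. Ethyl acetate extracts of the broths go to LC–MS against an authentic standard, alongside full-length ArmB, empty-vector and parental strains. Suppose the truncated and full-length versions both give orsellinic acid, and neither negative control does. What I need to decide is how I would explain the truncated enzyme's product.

Let's begin with what the LC–MS sees: a compound in the broth with the mass and retention time of orsellinic acid. It tells us the product was made, but not how the first two carbons got onto the enzyme. Could something else supply that signal? Aspergilli have polyketide synthases of their own, but our parental and empty-vector cultures, treated alike, are blank. If the truncated enzyme were dead, we would expect its extracts to be blank too. So the product depends on truncated ArmB.

Now, could a host enzyme stand in for the missing domain? The negative controls would not reveal that, since they have no ArmB to help. Fatty acid synthase does handle acetyl groups, but in fungi its acetyltransferase works inside a closed barrel, serving its own tethered carrier protein. It would have to reach a large foreign enzyme often enough to sustain production, which is unlikely. Help from a host polyketide synthase is not strictly excluded, but needs both expression and a productive contact with ArmB.

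We also have a simpler source of starters. Acetyl-CoA is plentiful, and the remaining domains have plausible ways to begin a chain. The ketosynthase could accept acetyl directly, the malonyl acyltransferase could load it occasionally, or malonyl on the carrier protein could be decarboxylated to acetyl. Only one priming event is needed per product, so even a modest side activity could suffice.

We would therefore conclude that ArmB does not need its starter-unit acyltransferase domain to make orsellinic acid in A. niger, most likely because the rest of the enzyme primes itself. The data do not choose among those routes or show that the rate is unchanged. To establish the mechanism, we could give purified, phosphopantetheinylated truncated enzyme malonyl-CoA with and without labelled acetyl-CoA, and see where the starter comes from.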